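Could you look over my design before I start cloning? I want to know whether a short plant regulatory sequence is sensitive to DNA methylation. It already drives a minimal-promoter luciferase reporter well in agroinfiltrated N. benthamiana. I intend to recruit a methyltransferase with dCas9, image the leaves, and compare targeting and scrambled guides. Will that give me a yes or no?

Recruiting only a methyltransferase assumes the reporter stays unmethylated, but the leaf may get there first and make a responsive sequence look indifferent. Add the demethylase fusion dCas9-TET1, trying middle and end guides individually. Within leaves, calculate targeting/scrambled luminescence and divide by the same ratio for catalytically dead TET1. Values below one mean methylation helps activity, while values above one mean repression. Support for this precaution is limited, so confirm starting methylation and editing by bisulfite sequencing. If the sequence is already saturated, move methylation addition to methylation-free budding yeast, where only positives are informative.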